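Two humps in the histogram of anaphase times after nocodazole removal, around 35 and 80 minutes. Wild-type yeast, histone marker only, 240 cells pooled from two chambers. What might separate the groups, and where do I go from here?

My first suspect is a difference between chambers, especially slower washout in one. Split the histogram by chamber, then by distance from the inlet. If the humps separate, match temperatures, check each time zero, and repeat with at least ten chamber volumes of wash and continuous flow.

If both chambers show both humps, check bud size at washout. Unbudded or small-budded cells hadn't reached the arrest and will be late. Exclude them, or synchronize in G1 before about two hours in 15 micrograms per ml nocodazole. Also check that no late events are second divisions.

If fully arrested neighbours still split, slow spindle reassembly or kinetochore recapture is likely. Film Mad2-GFP with a red spindle pole marker, looking for late pole separation or lingering Mad2 foci, respectively. Checkpoint slippage is also common after washout and may contribute to the early hump, though timing alone can't identify it. To check, pair Mad2-GFP with Clb2-mCherry: slipping cells still have a focus when Clb2 starts falling.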